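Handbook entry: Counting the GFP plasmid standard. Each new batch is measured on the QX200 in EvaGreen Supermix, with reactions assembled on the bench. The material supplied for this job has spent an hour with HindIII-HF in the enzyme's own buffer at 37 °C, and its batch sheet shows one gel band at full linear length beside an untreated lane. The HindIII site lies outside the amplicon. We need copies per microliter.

Most people would simply dilute and count, which is correct here.

1. Read the batch sheet. Undercounting can arise when an enzyme is expected to cut in supermix at room temperature, where HindIII-HF may barely work. This plasmid is already verified as linear, so it needs no further enzyme or warming.
2. Dilute it freshly, because stored dilutions can lose measurable copies.
3. Generate droplets and cycle as usual, including blanks to reveal contamination.
4. Multiply the reported concentration by the total dilution, including dilution into the reaction, to obtain the stock value.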